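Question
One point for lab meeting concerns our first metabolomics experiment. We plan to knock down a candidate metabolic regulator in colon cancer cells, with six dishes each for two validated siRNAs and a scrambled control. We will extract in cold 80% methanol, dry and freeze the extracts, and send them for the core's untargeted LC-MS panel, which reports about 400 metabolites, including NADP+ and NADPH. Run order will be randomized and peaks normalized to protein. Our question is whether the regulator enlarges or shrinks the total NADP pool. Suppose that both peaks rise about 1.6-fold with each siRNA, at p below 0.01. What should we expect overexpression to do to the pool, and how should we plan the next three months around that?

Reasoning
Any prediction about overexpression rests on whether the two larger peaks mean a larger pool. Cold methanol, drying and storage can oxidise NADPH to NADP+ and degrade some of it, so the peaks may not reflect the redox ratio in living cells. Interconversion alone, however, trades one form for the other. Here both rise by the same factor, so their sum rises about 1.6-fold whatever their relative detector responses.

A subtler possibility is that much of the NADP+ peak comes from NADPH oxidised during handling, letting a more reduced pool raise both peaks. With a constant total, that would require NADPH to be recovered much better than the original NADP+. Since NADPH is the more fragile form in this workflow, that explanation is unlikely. Outright loss is harder to exclude, because it cancels only if both groups lose the same fraction. Knocking down a metabolic regulator may change the extract itself, including the antioxidants that protect these cofactors and the compounds that suppress their ionisation. Each peak ratio is the true ratio multiplied by the ratio of recoveries. If, for illustration, controls yielded 20% of their signal and knockdowns 40%, a pool that had fallen to 0.8 would read as 1.6. Both siRNAs would reproduce that bias, and replication, randomisation and protein normalisation would leave it intact.

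The result may be real, but even its direction is provisional, so it supports no prediction for overexpression yet. Rerunning stored extracts cannot restore what was lost.

The first month should go to fresh knockdown and control cultures, about five per group. Extract them in cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid, neutralise with ammonium bicarbonate after about three minutes, and quantify both forms that day by calibrated, targeted LC-MS without drying. Spike each form into spare wells from both groups to confirm comparable recovery, and check whether precursors and pentose phosphate intermediates in the panel fit the result.

Months two and three can then test overexpression with that assay, with the working expectation that it opposes whichever knockdown change is confirmed.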